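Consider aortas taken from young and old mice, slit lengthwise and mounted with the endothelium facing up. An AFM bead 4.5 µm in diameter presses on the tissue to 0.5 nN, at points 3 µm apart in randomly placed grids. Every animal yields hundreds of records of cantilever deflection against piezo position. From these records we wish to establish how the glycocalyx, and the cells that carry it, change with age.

Begin with what lies under the bead. At a coated point, a soft brush rests on a firmer cell. Near maximum load the brush is mostly flattened, so the Hertz relation F = (16/9)E√R δ^(3/2), for probe radius R and indentation δ, gives the cell's deep modulus and contact position Z₀. Fitted near first contact, it gives a shallow modulus dominated by the brush.

With deflection d and piezo position Z increasing toward the sample, the gap between bead and cell is h = Z₀ − Z + d + δ. The brush occupying it resists with F = 50k_BT R N^(3/2) L exp(−2πh/L). Fitting over 0.2 < h/L < 0.9 yields length L and grafting density N.

Excised endothelium also has bare points, which often stiffen with depth, probably over nuclei. There the deep fit overstates the modulus and places contact too late. The earlier force is left unexplained, and the brush equation absorbs it as a small L.

If a fraction f of sites is covered, the pooled mean log length is therefore f⟨log L⟩_covered + (1 − f)⟨log L⟩_bare. It drops whenever f drops, even though no brush has shortened. Classification must consequently precede interpretation.

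Since the artifact is both short and stiff, those two quantities identify it. Fit every curve, retaining those with no modulus plateau because they may be bare. Model log L and log deep modulus as a two-Gaussian mixture, select the best of many random starts, and label curves by highest probability. For the long, soft class, L, N and the deep modulus are meaningful. For the other, discard L and N and use the shallow modulus.

Per mouse, report f, the geometric mean covered length, each class's geometric mean modulus, and effective coverage, f⟨NL⟩_covered.

Validation is sparse and lacks staining, so "bare" denotes no mechanically detectable brush. A mixture fit also cannot prove that two classes exist. Check that labels form patches, that covered shallow moduli are roughly 0.1–0.5 kPa, and that partial hyaluronidase digestion enlarges the bare class while leaving both centers similar.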